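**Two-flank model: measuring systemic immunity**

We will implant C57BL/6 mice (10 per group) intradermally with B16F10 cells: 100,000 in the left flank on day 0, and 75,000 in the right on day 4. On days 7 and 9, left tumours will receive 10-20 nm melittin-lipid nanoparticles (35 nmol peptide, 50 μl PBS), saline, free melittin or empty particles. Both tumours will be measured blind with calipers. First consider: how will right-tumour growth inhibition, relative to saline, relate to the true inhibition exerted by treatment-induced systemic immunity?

Right-tumour inhibition should closely reflect the true effect of systemic immunity, within the scatter expected from ten mice per group.

The right tumour is never injected, so any effect must reach it through the body. Could the particles themselves get there and kill cells? At 10-20 nm, those leaving the injection site drain mainly to lymph nodes on the same side, which do not feed the opposite flank. Some will reach the blood, but each dose contains only about 0.1 mg of melittin, and the right tumour is then just three to five days old, tiny and barely vascularised. As a rough estimate, a 10 mg nodule taking up a few percent of the dose per gram would receive less than a thousandth of what the left tumour did. That is too little for appreciable membrane lysis.

Slower growth on the right can therefore be read as an immune effect initiated in the treated tumour and its draining nodes. Empty particles show any contribution from the carrier, and free melittin shows how much the formulation adds.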